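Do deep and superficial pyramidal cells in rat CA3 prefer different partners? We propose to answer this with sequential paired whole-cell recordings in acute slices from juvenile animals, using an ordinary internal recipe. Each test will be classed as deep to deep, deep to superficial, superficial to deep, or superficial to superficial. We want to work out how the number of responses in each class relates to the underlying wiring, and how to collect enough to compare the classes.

Suppose a class has N tested pairs, a fraction p are connected in the slice, and recording reveals a fraction d of those connections. The expected count is N × p × d. Dividing by N therefore gives p × d, which equals p only if nothing is missed.

In rat CA3, ordinary internal solution containing ATP and GTP makes d small. Overall detection is under 1%, against about 4% without them. As the wiring is the same, the ordinary solution must miss most connections. Three hundred tests would yield fewer than three responses instead of about twelve, leaving almost nothing to compare between classes.

Why does d fall? Pipettes expel solution as they approach cells, and the spilled nucleotides may suppress transmission. They might instead act within the recorded neurons. The choice of solution is the same under either explanation.

Since d cannot exceed one, each measured rate estimates a lower bound on p, and any preference is a preference among detected connections. Remove both Mg-ATP and Na2-GTP, record at 33–35°C while watching for rundown, and test hundreds of pairs in each class.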